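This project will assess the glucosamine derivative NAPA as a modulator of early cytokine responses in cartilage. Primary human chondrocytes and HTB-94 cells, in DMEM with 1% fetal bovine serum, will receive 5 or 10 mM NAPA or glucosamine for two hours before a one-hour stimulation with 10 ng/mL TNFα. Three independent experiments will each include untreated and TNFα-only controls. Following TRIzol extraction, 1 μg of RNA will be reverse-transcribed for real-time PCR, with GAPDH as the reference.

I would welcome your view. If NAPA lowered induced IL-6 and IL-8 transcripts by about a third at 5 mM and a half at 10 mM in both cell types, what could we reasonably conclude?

A fall in cytokine transcripts at millimolar concentrations raises the question of whether the cells are simply being injured. Total exposure here is only three hours, however, and NAPA is an uncharged amino acid derivative of glucosamine with no obvious reactive or membrane-disrupting character. Cell loss would also be largely cancelled by using equal RNA input and normalizing to GAPDH. To halve the normalized signal, toxicity would have to disable about half the response while leaving the cells attached with their GAPDH message intact, and do so similarly in primary chondrocytes and a chondrosarcoma line. That is not strictly excluded, but it is unlikely over so short a period.

Osmotic stress is another candidate, since chondrocytes respond to tonicity. Adding 10 mM of a neutral solute raises the medium's osmolarity by only about 3%, which is small beside the changes that cartilage cells normally tolerate and unlikely to halve TNFα induction.

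The reference gene could also shift, because a sugar derivative might affect glucose metabolism. Yet GAPDH mRNA would have to rise about 1.5-fold at 5 mM and twofold at 10 mM to explain the result. Such a rise in an abundant, long-lived transcript within three hours is improbable, and with equal RNA input it would appear as a Ct up to one cycle earlier.

The reasonable conclusion would be that NAPA pretreatment partially reduces early TNFα-induced accumulation of IL-6 and IL-8 mRNA, more strongly at 10 mM than at 5 mM, in both primary chondrocytes and HTB-94 cells. That supports its role as a modulator of the early cytokine response in culture. The responsible pathway, the effect on secreted protein and activity at concentrations attainable in a joint would remain separate questions.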